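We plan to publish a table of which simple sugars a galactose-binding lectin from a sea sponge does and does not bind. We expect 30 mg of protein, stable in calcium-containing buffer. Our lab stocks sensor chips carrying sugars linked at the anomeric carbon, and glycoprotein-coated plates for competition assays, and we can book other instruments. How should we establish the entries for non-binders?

A claim of absence is only as broad as the search behind it. Methods with a common gap will corroborate each other about everything that falls into it. Plant scientists face this when X-ray spectra from different points in a leaf agree about a metal's chemistry, yet bulk tissue differs, possibly because only enriched points give usable spectra.

Your chips require that a sugar bind with its anomeric position attached to a linker. Your plates require that it displace the glycoprotein. A separate pocket that buries the anomeric hydroxyl meets neither requirement, so using both could still put a real ligand in the wrong column. This happens in a fucose-binding lectin, where the hidden binding is about as tight as that of fucose. For your sponge protein, it is only a possibility to check.

Base each non-binder entry on free sugar measured directly in solution. Use isothermal titration calorimetry, starting with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar. Match the buffers, including calcium, subtract sugar-into-buffer heats, and include galactose. Repeat flat runs at another temperature, since binding can release little heat. For sugars you cannot titrate, enter "free-sugar affinity undetermined".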